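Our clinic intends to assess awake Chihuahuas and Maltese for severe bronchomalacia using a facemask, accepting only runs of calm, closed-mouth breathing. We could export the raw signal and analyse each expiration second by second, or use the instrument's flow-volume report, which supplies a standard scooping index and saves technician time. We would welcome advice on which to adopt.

Panting would be most reviewers' objection, but your acceptance rule removes it. The options differ more importantly in how they weight an uneven process. Weighting by quantity lets the productive moments dominate, while a long, nearly idle stretch hardly counts.

The instrument's report would mostly describe the opening burst of each expiration. Its index can be about 1.2 with or without severe disease, so you would send affected dogs home as normal.

Choose the export. These patients can empty rapidly and then exhale very slowly for most of expiration, with no scoop to show for it. Plot flow and remaining volume against time for five to ten steady breaths, ending each at the next sustained inspiration. Report the median fraction of expiration that follows the fall below 25% of peak flow. Provisionally flag values over 0.14, after excluding leaks and pauses, and validate this against blinded bronchoscopy. Keep the loop as a secondary plot, since bronchitis can scoop it.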